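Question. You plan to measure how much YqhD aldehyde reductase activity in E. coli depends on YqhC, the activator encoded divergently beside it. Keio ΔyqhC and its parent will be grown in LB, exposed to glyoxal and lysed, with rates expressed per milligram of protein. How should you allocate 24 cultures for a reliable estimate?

Model answer. Unequal harvests are little worry, since rates are normalised to protein. However, everything rests on one ready-made alteration beside the thing measured. Where functions share material, removing one can disable both, and the intended one takes all the credit. Likewise, frameshifting a yeast retrotransposon's integrase to stop integration also removes the protein's separate help with recombination.

Here the shared material is DNA. Keio ΔyqhC lacks the start of yqhD, so dependence would look complete in every replicate, even if it were zero.

Allocate nothing to that strain. Map the removed interval from its construction primers, build a deletion inside yqhC that spares the intergenic region, and sequence the junctions. Then grow six cultures each of the parent, the new mutant, a yqhD knockout and an unrelated knockout with the same cassette. Assuming equal background activity, estimate dependence as (parent − new mutant) / (parent − yqhD knockout).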